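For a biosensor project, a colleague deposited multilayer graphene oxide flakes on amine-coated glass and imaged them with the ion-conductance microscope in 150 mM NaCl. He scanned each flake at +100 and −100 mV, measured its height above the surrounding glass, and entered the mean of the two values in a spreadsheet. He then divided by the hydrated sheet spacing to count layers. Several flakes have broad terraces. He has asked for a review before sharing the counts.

The layer counts should wait, because the flakes and the coated glass differ in charge. The pipette hovers highest over an almost uncharged surface and approaches more closely as either positive or negative charge grows. Switching polarity roughly reflects this response without inverting it, so the mean still places the more strongly charged material too low. An error of a few nanometres would amount to several sheets.

He should first level and align each pair of scans, then subtract the positive-bias image from the negative-bias one. The result is a nearly linear map of charge contrast. Terrace edges that vanish in it separate equally charged surfaces, and he can trust those step heights.

Those steps omit the lowest tier of each flake, however. For total height above the glass, he should use atomic force microscopy in the same solution at about 100 pN. Alternatively, he can model the standoffs for his pipette and calculate thickness as apparent height minus flake standoff plus glass standoff. That correction rests on lipid measurements and needs an independent check here. Agreement between corrected polarities would prove little, since it is largely built in.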